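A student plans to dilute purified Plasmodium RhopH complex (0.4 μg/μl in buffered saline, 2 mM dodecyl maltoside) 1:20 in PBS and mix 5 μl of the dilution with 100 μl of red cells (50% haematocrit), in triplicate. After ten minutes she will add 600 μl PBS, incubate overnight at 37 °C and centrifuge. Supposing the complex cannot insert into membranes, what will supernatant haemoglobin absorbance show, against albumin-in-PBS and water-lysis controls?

Let's imagine we find red supernatants in the RhopH tubes, although the complex cannot insert, while the albumin tubes are pale and the water tubes fully lysed. Working backwards, we need something that only the RhopH tubes received. Dodecyl maltoside is the candidate, since it can dissolve membranes and the albumin control contains none.

So we follow its concentration. The 1:20 dilution takes it from 2 mM to 100 μM, already below its critical micelle concentration of roughly 170 μM. Adding 5 μl to 100 μl of cells gives about 5 μM overall, or 9 μM if we count only the liquid outside the cells. After the extra PBS, we have less than 1 μM overnight. Even the drop leaving the pipette is submicellar, and mixing disperses it within seconds.

Could the detergent accumulate in the membranes anyway? We have added 0.5 nmol to about 50 μl of packed cells, roughly 500 million of them, carrying a few hundred nanomoles of membrane lipid. If every detergent molecule entered a membrane, we would have about one per several hundred lipids. Lysis would need tens of times more at least. Extra detergent bound to the complex won't close that gap, because we are adding only 0.1 μg of protein.

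We might also wonder about a night at 37 °C without glucose. That depletes ATP and can release a little haemoglobin, particularly from older cells, but the albumin tubes experience the same thing, so it would show up as shared background.

We should therefore expect an intact red pellet and low supernatant absorbance, essentially equal to the albumin control and far below water lysis. As a rough estimate, both will be a few percent of complete lysis or less with reasonably fresh cells. The detergent carried over is too little to mimic insertion.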